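A control DNA strand is meant to show how immune cells behave when a receptor blocker's chemistry is present without its activity. The usual partner for the blocker IRS661, however, can provoke cytokine release at one dose and suppress it at a higher one, exaggerating or hiding the blockade. Any reagent labelled inactive can shift the baseline it is supposed to supply.

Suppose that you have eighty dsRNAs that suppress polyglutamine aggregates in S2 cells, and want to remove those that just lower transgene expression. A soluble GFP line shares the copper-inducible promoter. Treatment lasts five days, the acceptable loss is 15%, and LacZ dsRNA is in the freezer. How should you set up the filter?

A filter anchored to one reagent inherits that reagent's activity and overlooks hits that share it. LacZ would be the control strand here, and GFP the cytokine. The known risk runs downward: a non-targeting dsRNA can lower reporter expression, possibly through a single host match, letting artifacts pass as suppressors. Its frequency and size are unknown, so proceed as follows.

1. Search both control strands for 19-nucleotide matches to fly transcripts, preferring a control with none.
2. Put untreated wells and an unrelated control dsRNA beside LacZ on every plate, and induce identically.
3. Estimate each control's per-cell intensity relative to untreated cells, with confidence intervals from independent experiments.
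4. Use LacZ if all agree well within 15%. If only LacZ is low, replace it before calling hits.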